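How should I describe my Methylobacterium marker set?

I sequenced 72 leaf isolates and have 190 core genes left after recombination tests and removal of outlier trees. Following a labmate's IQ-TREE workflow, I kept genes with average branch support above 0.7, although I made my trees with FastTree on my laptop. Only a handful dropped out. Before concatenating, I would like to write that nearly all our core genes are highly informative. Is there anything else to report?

That sentence could credit your genes for an effect of the software. FastTree's SH-like supports sit far above IQ-TREE's SH-aLRT supports, so the borrowed threshold can pass almost everything where IQ-TREE might keep only half. The gap may vary between datasets, so check a sample using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. For each gene, average all internal supports, including zeros, and divide by 100. If many now fall below 0.7, redo the whole selection that way. Report the program, model, cutoff and fraction kept.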